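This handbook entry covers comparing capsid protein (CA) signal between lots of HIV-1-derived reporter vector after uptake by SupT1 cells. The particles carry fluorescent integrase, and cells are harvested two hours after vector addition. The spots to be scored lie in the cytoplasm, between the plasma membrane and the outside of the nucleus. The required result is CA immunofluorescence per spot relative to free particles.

Use ordinary formaldehyde fixation and detergent permeabilization. Extra treatment matters for complexes inside the nucleus, where a coat of CPSF6 keeps antibodies off the capsid. There, SupT1 and primary CD4+ T cells need PF74 before fixation and methanol after it, HeLa-derived cells need only one of these, and other cells need testing. This assay scores cytoplasmic particles, which stain without unmasking. Adding PF74 would only risk disturbing their capsids.

1. Settle the cells on coated glass, and include glass-bound particles from each lot. These provide the brightness reference.
2. Fix in 4% formaldehyde for 15 minutes and wash in PBS. This holds particles where they were at harvest.
3. Permeabilize with the usual detergent so that antibodies can enter, then block to limit nonspecific binding.
4. Apply the CA antibody, wash, add the secondary antibody and wash again. Process all samples together, including cells without vector, so that staining is comparable and background is known.
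5. Counterstain the nuclear lamina and cell outline. These boundaries confirm that each scored spot is cytoplasmic.
6. Collect confocal stacks with identical settings and no saturated pixels, because clipped signals hide real differences.
7. Segment in three dimensions on the integrase channel. Selecting on CA would discard negative particles and inflate the average.
8. Subtract background, then divide each spot's mean CA intensity by the average for glass-bound particles of the same lot. This expresses the result relative to the input.
9. Report the distribution for each lot as relative CA signal. A spot may contain several particles or a whole virion in an endosome, so brightness alone cannot establish that a capsid is intact.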